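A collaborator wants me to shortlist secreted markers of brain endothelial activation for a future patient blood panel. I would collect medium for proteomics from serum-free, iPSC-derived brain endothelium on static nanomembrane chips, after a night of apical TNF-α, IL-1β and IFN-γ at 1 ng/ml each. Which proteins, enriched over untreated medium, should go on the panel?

I'll start at 10 pg/ml each and check the layers before shortlisting anything. That dose activates with some leak, 25 disrupts most barriers, and 50 to 100 causes cell loss, so the proposed dose could fill my list with proteins from damaged cells.

Since this is established in only one line, I'll test 0, 1, 10, 25, 50, 100 and 1,000 pg/ml, examining live coverage, then lucifer yellow permeability, then ICAM-1 against controls. I'll report damaged chips and send medium from a dose that activates without cell loss or unwanted leak.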